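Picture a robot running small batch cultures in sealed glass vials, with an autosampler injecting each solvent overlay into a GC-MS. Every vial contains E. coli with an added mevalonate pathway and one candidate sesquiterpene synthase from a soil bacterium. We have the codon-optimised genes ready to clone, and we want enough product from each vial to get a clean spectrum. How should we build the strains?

Most people choose a high-copy trc vector, but that can leave the cell short of synthase. Farnesyl diphosphate then accumulates and inhibits mevalonate kinase, in a vial just as in a flask. So begin with each synthase under T7 on a ColE1-type plasmid, use a DE3 strain to supply the polymerase, and run the upstream genes moderately, from lacUV5 on p15A. Some peaks may triple while others hardly move. Experience extends to only a few enzymes, so give each candidate a trc partner vial with everything else unchanged.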